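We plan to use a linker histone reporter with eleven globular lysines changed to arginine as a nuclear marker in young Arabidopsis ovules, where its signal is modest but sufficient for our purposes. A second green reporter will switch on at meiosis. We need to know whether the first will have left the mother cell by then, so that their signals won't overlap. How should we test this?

Many changes in one molecule can make its disappearance misleading, because some may hide another's effect. This kind of block can clear normally even though one of its substitutions alone stabilises the histone, possibly because the rest destabilise it. That misleads anyone who uses the result to exclude a domain.

Your question, however, concerns only the fate of this exact construct. Masking may well occur, but the green channel is equally free whatever removes the protein. You need no single mutants. Image the lines you intend to use, without the second reporter, and score mother cells entering meiosis. If their signal is at background, go ahead.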